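A rapid test strip is meant to catch a gold-labelled target and display it as a line. When one antibody does both labelling and catching, extra label can make the line fainter, probably by using up the target's binding sites. Wherever two processes need the same scarce thing, a weak output may get blamed on the wrong part.

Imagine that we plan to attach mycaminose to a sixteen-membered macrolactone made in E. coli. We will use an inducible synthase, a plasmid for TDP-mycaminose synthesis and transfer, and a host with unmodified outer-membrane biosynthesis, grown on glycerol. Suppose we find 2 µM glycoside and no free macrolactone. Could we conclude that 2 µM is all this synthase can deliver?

For binding sites, read TDP-4-keto-6-deoxyglucose. The host's surface-sugar enzymes take their portion, as the label does, and mycaminose synthesis gets the remainder. We might badly underrate our synthase.

Wouldn't we see leftover macrolactone? The strip can't tell us. But with desosamine, made from the same precursor, adding the sugar pathway can drive total output down with nothing left over. We don't know why, and for mycaminose it remains a suspicion.

So we couldn't draw that conclusion: complete glycosylation can coexist with a tenfold opportunity in sugar supply. Measure molar output in a matched strain without the sugar genes. If it far exceeds 2 µM, delete rmlC, wecDE and vioAB where present, retain rmlA and rmlB, and test in triplicate whether glycoside titre climbs.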